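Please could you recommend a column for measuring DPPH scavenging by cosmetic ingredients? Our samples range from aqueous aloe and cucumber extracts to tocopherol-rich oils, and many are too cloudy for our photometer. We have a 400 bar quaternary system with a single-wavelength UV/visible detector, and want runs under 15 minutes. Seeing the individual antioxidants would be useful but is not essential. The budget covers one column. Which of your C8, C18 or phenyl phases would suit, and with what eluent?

Choose an endcapped C18, 150 × 4.6 mm, 5 µm, with a guard. C8 clears oils faster and is preferable if they dominate your workload, while phenyl offers little here.

1. Start with unacidified methanol/water (80:20) at 1 mL/min and 517 nm, adjusting the methanol to elute DPPH within 10 minutes.
2. Dilute aqueous extracts in methanol and oils in isopropanol. Mix 1:1 with fresh 0.2 mM DPPH and leave for 30 minutes in the dark.
3. Centrifuge, inject 10 µL and compare the DPPH area with a solvent-matched control. Dilute further if oil separates, since it can extract DPPH.
4. Flush with isopropanol at reduced flow after oily samples.

Individual antioxidants need separate injections, using methanol at 292 nm for tocopherols and an acidified water/methanol gradient at 280 nm for phenolics. Keep the DPPH measurement isocratic, since a water-rich gradient can itself consume the radical and erase its peak at this concentration.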